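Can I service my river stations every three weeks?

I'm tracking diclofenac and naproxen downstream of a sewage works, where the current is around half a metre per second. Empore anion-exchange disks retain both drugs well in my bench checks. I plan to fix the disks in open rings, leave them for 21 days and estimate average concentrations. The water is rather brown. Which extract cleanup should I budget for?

Change the exposure before choosing a cleanup, because you may not get workable disks back. Left bare in a current like yours, these disks can begin to fail physically after about a week. Humic staining is likely too, but purifying an extract cannot help when the disk itself is too damaged to process. Open rings suit detection-only visits of one to four days.

For averages, put a 0.2 µm polyethersulfone membrane over each disk and run an uptake series at your river's flow and temperature. Fit the mass to M(t) = M∞(1 − exp(−kt)), then take the linear slope up to ln(2)/k. Dividing that slope by the mean water concentration gives Rs, and your field average is M/(Rs × t).

Don't assume the cover buys three weeks. Acidic herbicides can be halfway to equilibrium in six days behind one, and overstaying the linear period biases results low.

This guidance comes from limited herbicide experience. Put out spares to check durability, and extract some membranes to see whether they retain your drugs.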